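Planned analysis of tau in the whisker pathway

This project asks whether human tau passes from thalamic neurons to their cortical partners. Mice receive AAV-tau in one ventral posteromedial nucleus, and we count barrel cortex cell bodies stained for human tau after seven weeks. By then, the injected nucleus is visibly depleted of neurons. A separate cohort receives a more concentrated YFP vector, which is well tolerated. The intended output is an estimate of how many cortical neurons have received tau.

Conventionally, every tau-positive cortical neuron would count as a recipient once the YFP cohort proved negative. That reasoning fails because YFP leaves terminals intact at this higher dose, whereas degenerating terminals may release AAV and transduce the cortex. We will treat this as a leading explanation.

Our deciding comparison will be YFP plus toxic tau vector against YFP alone, at equal total particles. Toxic and subtoxic tau-only groups will run alongside, with identical capsid, promoter and endpoint. We will grade damage by thalamic survival (100 × injected / uninjected counts) and VGLUT2 staining of thalamocortical terminals.

If cortical cell bodies acquire YFP only when the pathway degenerates, we will call the spread nonspecific. If they acquire only tau despite degeneration and sensitive YFP detection, protein transfer becomes more credible.

Because vector release is inferred and leaked YFP could mimic it, we will also probe sections for transgene RNA and test isolated cortical neurons for vector genomes. Tau with neither supports transfer. Pending these checks, counts will be reported as tau-containing neurons after degeneration, attributable to either protein or vector movement.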